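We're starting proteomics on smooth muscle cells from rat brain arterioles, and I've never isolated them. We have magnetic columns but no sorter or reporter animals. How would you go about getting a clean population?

I'd isolate arterioles first, then purify magnetically.

- Perfuse with cold saline, remove the meninges, gently homogenise, and spin through 18% dextran to remove myelin.
- Collect vessels on a 70 to 100 µm mesh, washing capillaries and their pericytes through.
- Try papain with DTT, then collagenase, each around 1 mg/ml for 15 minutes at 37°C, checking that CD31 survives.
- Deplete with anti-rat CD31, CD45 and CD11b antibodies and matching beads on an LD column.
- For further enrichment, dissociate with Liberase TM and trypsin instead, deplete, then capture with Griffonia simplicifolia lectin-FITC and anti-FITC beads. In these digests the lectin can bind smooth muscle and spare endothelium. This varies between labs, so first check that lectin and CD31 stain separate populations.
- Wash three times in protein-free PBS before freezing, as albumin swamps the spectra.

Pilot with three pooled brains, checking MYH11 staining and residual pericytes and fibroblasts. If purity disappoints, start from hand-dissected arterioles. Avoid culture, which changes the proteome.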